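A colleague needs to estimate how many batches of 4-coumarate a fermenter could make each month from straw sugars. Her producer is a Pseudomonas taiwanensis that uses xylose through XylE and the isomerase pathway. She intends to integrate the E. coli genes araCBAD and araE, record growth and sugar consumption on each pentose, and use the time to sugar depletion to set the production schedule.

Drop araE and its promoter from the cassette before timing any batches. In this background it produces long, clone-dependent lags on arabinose, even as one natively regulated copy, so her schedule would include an avoidable delay. Late cultures can also consist of araE mutants, whose timing says little about the strain she built. If the harm comes from overproduction of AraE on induction, omitting the gene removes it at the source.

With only araC and araBAD under native control, the long lag disappears. That cassette works in 4-coumarate producers, though she should allow for slower growth on arabinose than on xylose and for a little leftover arabinose. Complete depletion is therefore a poor endpoint.

Because the effect of araE varies among laboratories, she should run two or more clones of each design in parallel at the process arabinose concentration, scoring lag and growth rate separately for up to a week. Glucose cultures will not expose the problem. She should base the monthly estimate on the araCBAD producer, switching only if araE improves on it.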